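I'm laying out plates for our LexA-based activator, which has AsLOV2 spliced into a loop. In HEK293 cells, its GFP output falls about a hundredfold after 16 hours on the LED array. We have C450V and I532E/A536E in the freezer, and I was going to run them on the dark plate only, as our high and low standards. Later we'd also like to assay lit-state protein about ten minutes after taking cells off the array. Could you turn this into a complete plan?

Add a Q513L construct before you start, and put every variant on both plates. Your freezer mutants may each shift around twentyfold overnight, and both can have reduced dark activity, so neither is a dependable fixed standard.

1. **Clone the high standard.** Position 513 follows full-length phototropin numbering. This glutamine couples flavin changes to the Jα helix, and replacing it with leucine can eliminate the response. C450V only prevents the adduct, and photoreduction of the flavin may still get a signal through. Swapping to C450A would address nothing new.

2. **Fill the plates.** Include Q513L, the parent, the activator with no AsLOV2, untransfected cells and your two existing mutants, in replicate.

3. **Match the real exposure.** Use all 16 hours at your normal LED setting. A mutant that looks fixed in a quick pilot might not stay that way overnight.

4. **Leave room on the detector.** Keep settings that cover the parent's entire span, allowing for tenfold or larger shifts in the older mutants.

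5. **Work out each ratio.** Use (dark − background)/(light − background), with untransfected fluorescence as background. Rely on this GFP readout, because modest differences in DNA binding in vitro can go with very large ones in cells.

6. **Decide what passes.** Your high standard needs both a ratio around one and brightness comparable to the unilluminated parent. Flat but dim could mean dead protein. If a mutant moves and the no-AsLOV2 activator doesn't, look to residual switching ahead of light damage.

7. **Handle the lit state separately.** I532E/A536E is only a partial mimic. For your ten-minute assay, pre-illuminate V416L, whose recovery takes more than an hour, after checking that it reaches the lit parent's output in cells.

Support for Q513L here comes from just one fusion, and other groups' results are mixed. Let step 6 settle whether it works in yours.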